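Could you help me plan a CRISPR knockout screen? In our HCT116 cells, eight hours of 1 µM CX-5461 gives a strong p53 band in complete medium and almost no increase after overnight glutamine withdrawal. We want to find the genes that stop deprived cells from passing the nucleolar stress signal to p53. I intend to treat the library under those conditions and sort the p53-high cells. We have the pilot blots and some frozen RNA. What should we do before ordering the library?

A flat p53 band can arise because a stress signal is blocked or because the drug never generated one. Without glutamine, 1 µM CX-5461 can leave pre-rRNA undepleted, and p53 then stays low although uL5 and uL18 synthesis continues. Your screen could be hunting for a block that does not exist.

First, assay the frozen RNA by RT-qPCR for the 5′ external transcribed spacer. Then repeat the pilot at 0, 1, 3 and 10 µM in both media, reading pre-rRNA and p53 against each medium's vehicle. Roughly 10 µM can restore both responses, though the evidence is narrow enough that you need your own curve.

Let that result decide the screen. If both recover, a screen at 1 µM would be asking what controls drug sensitivity, which is an open but different question. Check the recovery with γH2AX and uL5/uL18 knockdown, since topoisomerase II effects can also raise p53. If pre-rRNA falls while p53 stays low, screen at that dose, with an MDM2 inhibitor setting your positive gate.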